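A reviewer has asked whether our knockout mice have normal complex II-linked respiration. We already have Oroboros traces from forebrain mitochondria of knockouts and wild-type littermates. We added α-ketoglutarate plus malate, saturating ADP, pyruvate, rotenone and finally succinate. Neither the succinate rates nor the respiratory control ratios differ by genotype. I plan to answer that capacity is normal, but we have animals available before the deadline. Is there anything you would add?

Use those animals to repeat the measurement with glutamate in place of α-ketoglutarate. In brain mitochondria, your starting mixture can lower the later succinate rate by two fifths or more and hide a genotype difference of around a fifth, even with good coupling and saturating ADP.

The probable cause is oxaloacetate, which inhibits succinate dehydrogenase. Rotenone restricts its production from malate, but aspartate aminotransferase can still make it from α-ketoglutarate and aspartate. Glutamate drives that reaction toward removing it. This explanation is inferred from limited evidence, so the plan includes a check of the suppression in your own material.

1. Load the chamber with 10 mM glutamate and 2 mM malate. Add 2 mM ADP and 10 mM pyruvate, and note complex I-linked respiration.
2. Give about 1.5 µM rotenone followed by 10 mM succinate, checking by titration that the doses suffice. This plateau is your main comparison.
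3. Add atractyloside to measure non-phosphorylating respiration.
4. Run your original protocol on the same preparation in the other chamber. Work out 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate), and test whether the genotype effect changes with the background. Do not apply a single correction to the old data, as the genotypes may be suppressed unequally.
5. Verify the outcome with a second glutamate protocol in which succinate precedes rotenone.

A selective defect should raise the ratio of complex I-linked to complex II-linked respiration while sparing complex I-linked and complex IV rates. Show absolute rates, because phosphorylating and non-phosphorylating respiration can drop together without moving the control ratio. Assay succinate dehydrogenase directly before calling it defective.

The knockouts may well prove normal. If you cannot finish in time, describe your data as succinate-supported respiration in the presence of α-ketoglutarate, malate and rotenone, and tell the reviewer that inhibition could have concealed a difference.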